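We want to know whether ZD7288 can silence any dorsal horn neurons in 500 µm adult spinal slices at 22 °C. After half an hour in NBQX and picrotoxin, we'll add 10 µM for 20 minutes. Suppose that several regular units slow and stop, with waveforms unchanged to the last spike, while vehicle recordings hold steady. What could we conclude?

Lost units would be the usual objection, but slowing with intact waveforms argues against electrode drift.

More interesting is that you score once, on a timetable suited to a quicker preparation. That makes slow responders pass for nonresponders, as when an early screen of vaccinated mice discards a tumor antigen whose T cell response takes weeks to build. In slices like yours, ZD7288 can need 70–90 minutes to block Ih almost completely, so sensitive neurons may still be firing when you stop. Counting them would call for 90 minutes, with rates taken in the last five.

That error, though, needs a conclusion drawn from negatives. You ask only whether any neurons respond, and latecomers could only add to your yes. Keep the 20 minutes, and conclude that some neurons are silenced by ZD7288, which supports Ih dependence without proving it.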